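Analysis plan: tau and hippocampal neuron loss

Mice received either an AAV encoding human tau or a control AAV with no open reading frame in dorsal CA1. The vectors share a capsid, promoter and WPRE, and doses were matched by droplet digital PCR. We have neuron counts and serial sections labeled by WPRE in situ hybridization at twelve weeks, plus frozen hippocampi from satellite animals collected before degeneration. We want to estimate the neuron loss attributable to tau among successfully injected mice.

Inclusion will depend on where labeling lies. WPRE density will not serve as a shared cutoff, covariate or denominator. We expect weak puncta from the control and filled cells from tau, even after neuron loss, probably because non-coding RNA stays nuclear or decays faster. An intensity cutoff would discard well-injected controls, and normalization would distort the tau effect.

1. We will use pilot and uninjected sections to set a threshold that detects isolated puncta, and inspect labeling patterns with a nuclear counterstain.
2. We will outline the territory containing labeled cells across sections. Coverage equals that territory's area within dorsal CA1 divided by total dorsal CA1 area. Positive-pixel area is unsuitable because it rewards cell filling.
3. Blind to neuron counts, we will exclude mice with absent or misplaced labeling once assay failure is ruled out.
4. We will compare vector DNA in the satellite tissue. Evidence for the expected signal difference is limited, so this provides an independent delivery check.
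5. We will report percentage loss as 100 × (1 − mean tau count / mean control count), with a confidence interval.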